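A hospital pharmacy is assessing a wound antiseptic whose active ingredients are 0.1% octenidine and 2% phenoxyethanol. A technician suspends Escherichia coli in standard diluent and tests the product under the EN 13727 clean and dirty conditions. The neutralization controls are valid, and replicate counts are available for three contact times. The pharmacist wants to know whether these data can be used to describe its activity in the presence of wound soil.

Question 1. What would a hasty rejection of these results get wrong?

It would apply a chlorine problem to a different chemistry. With dilute hypochlorite or hypochlorous acid, low albumin makes killing look better than it is in exudate, and albumin plus erythrocytes can make it look worse. The likely reason is that peptides, intact protein and blood cells consume chlorine differently. Those rinses call for an inoculum in peptone broth with a little albumin.

Question 2. Which fact decides whether that concern applies here?

The active ingredients are octenidine and phenoxyethanol, which act on membranes and supply no reactive chlorine. The choice among these loads is not expected to change this product's performance appreciably. The standard conditions are appropriate, and the technician need not repeat the work.

Question 3. How should the counts be reported?

Subtract log10 of the surviving count from log10 of the starting count in the test mixture, allowing for dilution. Give the reduction and replicate spread for each load and time. Where nothing grows, report a lower bound based on the detection limit. The conclusion covers suspended bacteria.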